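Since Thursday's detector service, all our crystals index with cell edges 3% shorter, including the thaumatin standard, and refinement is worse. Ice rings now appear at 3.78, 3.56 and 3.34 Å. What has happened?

Most likely the detector now sits about 3% farther from the sample than the image headers say. Hexagonal ice rings belong at 3.90, 3.67 and 3.44 Å, and yours are all at 0.97 of those values, just like your cells. That points to a calibration error, and the crystals are fine. Refinement suffers because the model is being squeezed into an undersized cell while its restraints demand normal bond lengths.

The service probably left the detector remounted in a different position or its distance encoder wrongly zeroed. Less likely, the recorded wavelength is 3% too short, which is plausible only if the source settings or header template were touched. The other candidate is a pixel size entered 3% too large after a configuration change, so compare headers from before and after Thursday first.

To separate the causes, collect a powder standard such as LaB₆ or ceria, or simply ice, at two well-separated distances. A mounting or encoder offset gives the same error in millimetres at both, so the percentage error falls as the detector moves back. A wavelength or pixel error gives about the same percentage at each. On a tunable beamline, an absorption edge scan of a metal foil checks the wavelength independently.

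For now, multiply the header distance by 1.031, so that 200 mm becomes about 206 mm, and reprocess the thaumatin. Redetermine the beam centre too, since it may have moved. The ice rings should return to their proper positions and the tetragonal cell to about 58, 58 and 150 Å. If the fault is a fixed offset, apply that same number of millimetres to data collected at other distances.

Ask whoever maintains the instrument to correct the calibration, and warn everyone who has collected since Thursday. The images should be fully recoverable, but reintegrate them with the right geometry and repeat the refinement, making sure the old cell isn't carried over in the coordinate file.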